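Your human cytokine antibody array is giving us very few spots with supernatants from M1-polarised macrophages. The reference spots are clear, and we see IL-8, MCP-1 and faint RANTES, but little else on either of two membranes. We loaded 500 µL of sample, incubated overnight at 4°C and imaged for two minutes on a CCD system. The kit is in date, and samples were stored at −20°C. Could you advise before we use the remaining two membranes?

The clear reference spots show that the streptavidin-HRP and substrate are working, and the three chemokines show that capture and detection work too. Most likely you are seeing only the most abundant proteins, with the rest below the detection limit. Well-stimulated M1 cells would usually also give IL-6 and TNF-α, so please check the sample before using another membrane.

1. Check whether the medium was changed between polarisation and collection. TNF-α, IL-1β and IL-18 can be released mostly in the first 24 hours, while IL-8 and MCP-1 secretion continues, so a later harvest could give your pattern even from well-polarised cells. Timing varies with the cells, so if you did change it, compare both harvests by ELISA.

2. Try a longer exposure. Two minutes can miss weak spots. If the membranes are still moist and were run recently, add fresh substrate and collect exposures at 5, 10 and 20 minutes with binning, letting the strong spots saturate.

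3. Measure TNF-α or IL-6 in the same supernatant by ELISA, alongside an unstimulated control. This is the quickest way to separate the causes. Levels in the ng/mL range point to the array run, while low levels point to the sample.

4. If levels are low, review stimulation. A typical starting point is 0.5 to 1 million cells per mL with 100 ng/mL fresh LPS and 20 ng/mL IFN-γ, collected at 18 to 24 hours without a medium change. The added IFN-γ may give its own spot. Little IL-1β or IL-12p70 can be normal.

5. Use fresh supernatant if yours has spent months at −20°C or been thawed repeatedly. Spin out debris and store single-use aliquots at −80°C.

6. Load the largest sample volume your kit's manual allows, and keep the overnight incubation with gentle rocking. Low-serum samples can also be concentrated about fivefold on a 3 kDa spin filter.

Once the ELISA confirms a good sample, run it on one membrane and its matched unstimulated control on the other, imaging them together. If the original sample proves rich in cytokines that the array missed, send us the lot number, raw images and ELISA values first. For low-abundance targets, an ELISA or bead assay is the better choice.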